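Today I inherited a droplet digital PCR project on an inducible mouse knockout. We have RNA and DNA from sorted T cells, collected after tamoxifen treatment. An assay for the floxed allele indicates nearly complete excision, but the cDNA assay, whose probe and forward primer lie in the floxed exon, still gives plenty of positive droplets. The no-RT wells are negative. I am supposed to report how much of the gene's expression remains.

I need to search mouse assemblies with the spliced transcript for intronless copies before calculating any percentage. A transcribed retrocopy could carry both primer sites and the probe site, and Cre would leave it intact. Its cDNA would light up droplets even in a complete null, with the no-RT wells staying negative. Precise counting cannot tell me which locus I counted.

I will include hits within other genes' introns, and I will not dismiss any for lacking expression records. If something matches, I will align it with the parent and amplify a stretch covering the floxed exon and several differences. Sequencing several clones from the treated cells should identify the sources. Parental sequence could mean that some cells escaped excision.

Then I will redesign the assay with primer 3' ends on parent-specific bases, keeping one primer in the floxed exon, and test it against pure parent and copy templates. Only then will I compare normalized counts in treated and control cells. Exon-skipped RNA will need a separate assay outside the deletion.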